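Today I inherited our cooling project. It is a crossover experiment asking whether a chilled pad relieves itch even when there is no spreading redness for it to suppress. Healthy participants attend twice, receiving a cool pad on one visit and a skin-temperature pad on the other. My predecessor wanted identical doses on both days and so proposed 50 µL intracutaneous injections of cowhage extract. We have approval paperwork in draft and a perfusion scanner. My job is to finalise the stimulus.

The whole question depends on the stimulus being free of widespread flare, so I should check that for the route we will use. Cowhage is non-histaminergic, but that does not settle it. Flare depends on mechano-insensitive C-fibres. Spicules seem to miss their deeper endings, whereas injected extract apparently reaches them. The depth account is unproven, but the practical difference is large: about a tenfold bigger flare, with more pain. With that stimulus, I could not claim that cooling worked in the absence of flare.

I still want a fixed injected dose, so I will change the agent. β-Alanine and BAM8-22 both cause itch while largely sparing those fibres. I am tempted to drop BAM8-22 because it can release histamine from mast cells, but at a low dose I should expect only a little local redness. It stays in.

I will request sterile β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. I must make sure nobody substitutes the far higher concentrations used to load spicules.

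Once the paperwork is approved, I will pilot without pads. Each agent, vehicle and a histamine control will get its own volar forearm site, with 50 µL injected intracutaneously and at least 10 minutes between injections. I will take laser Doppler scans at baseline, 1.5 and 3.5 minutes, covering about 4.5 × 4.8 cm from 30 cm. Participants will score itch and pain separately, from 0 to 10, every 10 seconds for 6 minutes.

My measure will be the count of pixels above baseline noise multiplied by pixel area, from whichever later scan gives more. About 1 cm² is my provisional flare boundary, which the controls will help me adjust. Because the evidence is thin and responses vary, I will review anyone whose flare spreads or whose itch peaks below 1 before fixing the crossover stimulus.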